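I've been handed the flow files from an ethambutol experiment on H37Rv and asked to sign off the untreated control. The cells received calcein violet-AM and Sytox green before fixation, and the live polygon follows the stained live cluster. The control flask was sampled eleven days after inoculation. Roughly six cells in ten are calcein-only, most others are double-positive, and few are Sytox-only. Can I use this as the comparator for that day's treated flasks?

I would question this number in an exponentially growing culture. That should give around 90–95% calcein-only even after fixation, and I'd look for a Sytox boundary slicing through healthy cells. But this flask was eleven days old, and the polygon already fits the live cluster. Around 60% is ordinary at that age, with the balance moving mostly into the double-positive region, just as it has here. I'll accept the control as measured and compare it with the treated flasks from the same day, alongside their colony counts.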